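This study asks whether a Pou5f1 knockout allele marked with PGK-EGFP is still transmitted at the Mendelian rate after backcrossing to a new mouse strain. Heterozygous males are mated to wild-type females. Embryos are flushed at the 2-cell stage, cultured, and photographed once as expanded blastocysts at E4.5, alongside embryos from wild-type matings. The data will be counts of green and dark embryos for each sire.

We will treat green embryos as carriers and estimate transmission directly from their frequency.

Such counts can mislead when embryos are scored before the reporter's host gene is strongly transcribed. Even with its own PGK promoter, a cassette can remain faint until around eight cells at Pou5f1, or until the blastocyst stage at Sox2. Here the host is Pou5f1 and imaging takes place at E4.5, about two days after the expected onset. In p = t × d, the detectable share of carriers, d, can therefore be taken as near one, and the green fraction p estimates transmission t. The mothers carry no reporter, so their eggs contribute no fluorophore.

The threshold will be set from the wild-type embryos and applied without knowledge of the sire. We will report green embryos divided by all scored embryos, with a 95% binomial confidence interval and a two-sided exact test against 0.5. Counts will also be shown by sire, with any embryos lost in culture listed separately. No timing correction or additional imaging session is needed.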